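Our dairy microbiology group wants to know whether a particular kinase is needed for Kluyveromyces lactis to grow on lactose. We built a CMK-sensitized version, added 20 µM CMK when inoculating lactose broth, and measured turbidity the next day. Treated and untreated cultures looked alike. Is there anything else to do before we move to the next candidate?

Retest on plates first. In Saccharomyces broth cultures, CMK's effect can wane within about one generation, so next-day turbidity may hide real inhibition. On agar, the block can persist for days. Spot dilution series of mutant and parent on lactose agar with 10 µM CMK or matched DMSO, then compare each strain's colony sizes between plates. In broth, blot a substrate after 15 minutes, or replenish CMK every 20–30 minutes. Other groups' findings are inconsistent and may not transfer to your yeast, so check for recovery with a phosphorylation time course.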